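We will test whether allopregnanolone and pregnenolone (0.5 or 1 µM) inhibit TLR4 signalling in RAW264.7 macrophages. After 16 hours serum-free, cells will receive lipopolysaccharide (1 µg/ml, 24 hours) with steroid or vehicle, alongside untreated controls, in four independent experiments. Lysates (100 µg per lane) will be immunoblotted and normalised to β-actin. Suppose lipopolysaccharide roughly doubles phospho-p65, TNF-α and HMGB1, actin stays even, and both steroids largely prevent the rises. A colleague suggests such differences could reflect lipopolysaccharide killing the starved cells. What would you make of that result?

I start with what these bands measure, which is the amount of each target per unit of protein recovered from the cells. Forty hours without serum, with lipopolysaccharide for the last 24, could kill some macrophages. Even actin would not exclude that, because loading equal protein hides differences in cell number.

But what would I see if there were only death and no signalling response? Leaky cells release HMGB1, so it should tend to fall in the lysate. Dead cells also stop making TNF-α, and detached ones are mostly washed away. Stress can activate NF-κB in surviving neighbours, but that indirect route would have to outweigh direct stimulation by a saturating dose of a TLR4 agonist. Selective survival would require losing about half the cells, specifically those containing almost none of these markers. Neither seems likely beside ordinary activation.

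I also wonder whether actin saturates at 100 µg per lane. It may, but producing this pattern would take roughly twofold loading errors that follow treatment through four experiments despite protein measurement, which is implausible.

I would therefore read the result as it stands: lipopolysaccharide activates the cells, and both steroids largely suppress that TLR4-driven response. Cell death is a poor explanation for the differences, and a viable cell count or LDH measurement in parallel wells would answer the colleague directly. The blots do not identify where in the pathway the steroids act, and they describe cellular TNF-α and HMGB1 rather than secretion.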